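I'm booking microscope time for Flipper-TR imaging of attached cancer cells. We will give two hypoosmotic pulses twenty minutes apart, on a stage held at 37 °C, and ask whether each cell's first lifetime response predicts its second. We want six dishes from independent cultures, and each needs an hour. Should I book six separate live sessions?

Temperature drift is the usual concern in long recordings, but your controlled stage covers it.

What catches my eye is the instrument time spent on keeping specimens alive. That expense is sometimes needless, because a signal can outlast the treatment assumed to destroy it. Drugs in pigmented rat eyes, for example, can largely remain through brief formalin fixation. Similarly, cells stained with Flipper-TR and fixed while swollen can keep their raised lifetime, allowing groups to be collected first and imaged together.

Your cells might well retain that signal too, but it couldn't change your booking. You need two responses from the same cell, and one fixed during the first pulse will never give a second. Book the six live sessions. Follow the same fields throughout, subtract the baseline preceding each pulse, and relate the paired responses, treating cultures as your independent replicates.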